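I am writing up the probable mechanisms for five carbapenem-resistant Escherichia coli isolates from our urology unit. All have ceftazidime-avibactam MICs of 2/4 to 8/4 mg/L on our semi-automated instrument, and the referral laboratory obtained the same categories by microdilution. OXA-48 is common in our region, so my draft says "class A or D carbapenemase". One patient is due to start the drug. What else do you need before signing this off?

I need a direct test for class B enzymes. Some isolates with functioning NDM or VIM appear susceptible, apparently because test media are short of the zinc these enzymes use. The referral laboratory's broth can share that weakness, and routine controls will not expose it.

1. Test all five for NDM, VIM and IMP by lateral flow or PCR, alongside KPC and OXA-48-like. Do this before the patient starts ceftazidime-avibactam.
2. Meanwhile, describe class B as less likely but still possible, and add ESBL or AmpC with porin loss to your candidates. Depending on the collection, expect anywhere from none to about a quarter of Enterobacterales with class B genes to test susceptible.
3. Phone any class B positive through to the treating team and mark its susceptible result unreliable. Whether such infections respond to the drug is unsettled.
4. Run the EDTA-modified carbapenem inactivation test on those positives before attributing anything to zinc. If there is no activity, sequence the gene to look for damage. Remember that an accompanying OXA-48 can hide the EDTA effect.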